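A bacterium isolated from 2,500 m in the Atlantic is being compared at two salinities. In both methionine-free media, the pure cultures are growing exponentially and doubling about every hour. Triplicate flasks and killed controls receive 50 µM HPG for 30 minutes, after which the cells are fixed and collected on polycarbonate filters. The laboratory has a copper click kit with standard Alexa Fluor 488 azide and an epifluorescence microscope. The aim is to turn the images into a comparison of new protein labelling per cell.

Each image is the sum of fluorescence from tagged protein and background from the preparation. Tagged protein depends on how much protein a cell makes during the pulse and how often HPG takes the place of methionine.

When both are small, as in deep-sea communities given about 20 nM HPG, the signal barely clears the background. Inefficient coupling and glow from agarose or the membrane then erase active cells from the count. Such samples need picolyl azide, clicking before any embedding, and transfer to gelatine-coated glass.

Here the cells double hourly. The fraction of their protein made during a pulse of length t is about 1 − 2^(−t/T), where T is the doubling time. For half an hour, that is roughly 30%, if growth continues normally. HPG is also plentiful and faces no added methionine. The signal should therefore dwarf the background, whatever depth the strain came from, and the standard kit with imaging on the membrane is appropriate.

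Summing the signal over a cell gives its mean grey value multiplied by its area. Dividing by time gives a relative rate, which leads to the usual procedure.

1. Cut wedges from live and killed filters.
2. Incubate them in fresh click mixture with standard azide, at the kit's stated concentrations, for 30 minutes in darkness at room temperature.
3. Wash three times in ultrapure water, dry, counterstain with DAPI and mount the membranes directly.
4. Find a short exposure that leaves the brightest cells unsaturated, and use it throughout. Confirm in the first fields that live cells are far brighter than killed ones.
5. Image at least 800 DAPI cells per flask, accepting coincident HPG signals above a threshold that fewer than 2% of killed cells reach.
6. Calculate mean grey value × signal area / 0.5 hours for each cell, average within flasks and compare the salinities across flasks.

The result measures relative HPG incorporation in arbitrary units.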